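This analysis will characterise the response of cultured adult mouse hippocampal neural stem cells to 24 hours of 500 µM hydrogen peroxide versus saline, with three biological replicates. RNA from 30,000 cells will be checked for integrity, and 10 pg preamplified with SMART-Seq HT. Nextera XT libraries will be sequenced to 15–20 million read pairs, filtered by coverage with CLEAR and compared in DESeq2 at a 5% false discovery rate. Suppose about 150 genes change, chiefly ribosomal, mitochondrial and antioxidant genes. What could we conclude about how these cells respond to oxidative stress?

Although you harvest 30,000 cells, 10 pg is about one cell's worth of RNA, roughly a few hundred thousand mRNA molecules. A transcript at ten per million contributes only a few copies, and reverse transcription captures just a fraction. Sampling noise can therefore swamp a twofold change across much of the transcriptome, and deep sequencing cannot recover molecules that never entered the tube.

CLEAR limits false positives by removing poorly covered transcripts, but this leaves mainly abundant ones to test. Ribosomal, mitochondrial and many antioxidant genes are exactly that group, so they could dominate your list even if larger changes occurred in scarcer transcription factor, signalling or DNA repair genes.

You can conclude that these 150 or so well-expressed genes probably change in relative abundance, and antioxidant induction would fit peroxide exposure. You cannot conclude that the response is chiefly ribosomal and mitochondrial, or that other pathways are unaffected. Test enrichment against only the genes passing CLEAR, ideally matched for expression. Better still, remake the libraries from about 1 ng with the same kit, or more with a bulk method, since your extracts should hold roughly tens to hundreds of nanograms.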